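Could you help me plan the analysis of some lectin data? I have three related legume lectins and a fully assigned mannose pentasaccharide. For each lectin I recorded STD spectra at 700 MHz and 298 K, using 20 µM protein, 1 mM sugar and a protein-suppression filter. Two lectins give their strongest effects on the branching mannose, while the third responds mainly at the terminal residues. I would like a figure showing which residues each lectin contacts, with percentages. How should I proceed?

Before calculating percentages, find out whether the branching mannose is still visible with the third lectin. Exchange between free and bound states can broaden a contact proton until it gives no STD, even at your 50-fold excess. Normalization then assigns 100% to a surviving signal, and the epitope appears to move to the ends.

Do the following for each lectin.

1. Record the sugar alone in the same buffer at 700 MHz and 298 K. Mark any signals that are already broad as undetermined.

2. Overlay that spectrum with the mixture's off-resonance spectrum. Compare the width and height of every assigned signal before choosing reporters. Inspect an unfiltered spectrum too, because your filter suppresses broad sugar lines along with the protein.

3. If nothing broadens markedly and selectively, calculate STD = (I_off − I_on)/I_off and set the strongest proton to 100%. Initial build-up slopes reduce longitudinal relaxation bias, but cannot restore a missing signal.

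4. If particular protons broaden severely only with lectin, calculate no percentage map for that lectin. Label those protons "probably involved, STD unmeasurable", and use another symbol for surviving protons with clear STD.

5. Read the two markings together. A broadened branching mannose and strong terminal STD would mean that both regions probably participate, perhaps in alternative binding modes. Reserve "no contact detected" for residues that stay sharp and lack STD.

6. Compare percentages only between lectins that pass the overlay check, and compare the rest qualitatively.

Exchange is an inferred explanation, and direct evidence for this reading is limited, so test it on your sample. A competitor or a larger sugar excess should sharpen the affected lines, and changing the temperature or field tests for exchange. If all lines broaden alike, check shimming, viscosity and aggregation. Broadening alone gives you neither distances nor affinities.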